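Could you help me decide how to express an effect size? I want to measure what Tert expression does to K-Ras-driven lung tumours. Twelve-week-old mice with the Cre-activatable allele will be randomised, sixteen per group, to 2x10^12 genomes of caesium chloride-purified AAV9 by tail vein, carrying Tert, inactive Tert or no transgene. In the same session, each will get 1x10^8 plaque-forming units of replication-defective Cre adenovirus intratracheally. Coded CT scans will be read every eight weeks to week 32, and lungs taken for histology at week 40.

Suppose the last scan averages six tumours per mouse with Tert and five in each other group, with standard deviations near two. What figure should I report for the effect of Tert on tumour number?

Report a difference of one extra tumour per mouse at week 32, with a 95% confidence interval of roughly −0.4 to +2.4. In relative terms, that is a ratio of 1.2, with an interval of roughly 0.9 to 1.6. The result would be inconclusive, since it is compatible both with no effect and with about 50% more tumours.

With a standard deviation of two and sixteen mice per group, the standard error of the difference is 2 × √(2/16), or about 0.71. The interval extends about two standard errors either side of the estimate, and p is roughly 0.17. For the final analysis, use a Poisson-type count model that estimates the dispersion, with the mouse as the unit. Name the primary comparison in advance: Tert against empty vector measures the whole transgene effect, while Tert against inactive Tert isolates catalytic activity. Here they give the same figure.

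Giving both viruses in one session might make you wonder whether the response to AAV alters Cre delivery, and hence the number of tumours initiated. However, every group receives the same capsid, dose and adenovirus, and Tert expression builds over days to weeks, largely after the adenovirus has entered cells. The comparison is therefore fair.

You could write: "Tert-treated mice averaged 1.0 more CT-detectable tumour than empty-vector controls at week 32 (95% CI −0.4 to 2.4)."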